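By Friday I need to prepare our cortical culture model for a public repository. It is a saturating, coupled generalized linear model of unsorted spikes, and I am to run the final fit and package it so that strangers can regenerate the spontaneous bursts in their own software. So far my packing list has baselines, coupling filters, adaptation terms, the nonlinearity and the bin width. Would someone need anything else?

They would need the noise too. I should do the final fit and the example simulation with negative-binomial counts, whose extra variability ends this model's bursts sooner. Anyone loading bare weights into Poisson software would be running different dynamics. My README will say: "Draw negative-binomial counts with mean λ and variance λ + λ²/r. With Poisson draws, expect bursts to remain frequent and last longer. A Poisson refit makes them very rare." I'll put the sampler code and the value of r in the same download as the parameters.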